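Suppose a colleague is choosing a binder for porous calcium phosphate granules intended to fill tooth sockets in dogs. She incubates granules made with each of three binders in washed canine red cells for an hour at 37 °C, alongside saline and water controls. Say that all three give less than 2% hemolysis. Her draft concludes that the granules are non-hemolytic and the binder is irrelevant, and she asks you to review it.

Her result supports a statement about the first hour, but socket fillers stay in place much longer. With porous akermanite and human red cells, scaffolds that look equally harmless at one hour can differ widely after a day. Whether calcium phosphate and canine cells behave that way is not established, so she should look before dismissing the binder.

Ask her to prepare separate triplicates for 1 and 24 hours in sterile isotonic buffer, holding granule mass, volume and cell concentration constant. Each time needs its own untreated cells, water-lysed cells and cell-free granule blanks. Appreciable lysis in the untreated tubes calls for fresher blood.

She should pellet the cells, spin the supernatant again, and take absorbance at 541 nm minus that at 700 nm, less the matching blank. Percent hemolysis is 100 × (sample − untreated)/(water-lysed − untreated), all from the same time. She should also hold dilute lysate with and without granules for a day, and count intact cells instead if the granules reduce the signal.

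The revised draft should give both readings and compare the binders at 24 hours.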